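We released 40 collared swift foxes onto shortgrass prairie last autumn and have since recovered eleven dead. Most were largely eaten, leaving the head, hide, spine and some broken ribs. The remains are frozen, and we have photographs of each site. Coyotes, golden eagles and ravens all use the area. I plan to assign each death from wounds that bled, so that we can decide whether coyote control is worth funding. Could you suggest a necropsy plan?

Remains like these arise when a killer or scavenger feeds for a few hours, often eating the fatal wounds. Counting only wounds that bled can therefore miss eagle kills. However, a fox may bite its attacker, and the feathers can stay in its mouth.

Before skinning, record whether the jaws are closed, then search the teeth, cheeks, tongue and throat. Photograph feathers in place, lift them with clean forceps and store them dry and separately. Have them identified, since meals and ravens also supply feathers.

Swab wound margins for DNA, then skin the head, neck and shoulders. Distinguish talon punctures from paired canine marks with crushing. An intact skull does not exclude an eagle. Feeding eagles can also sever ribs, so look for tooth marks before blaming coyotes.

Assign eagle predation for talon wounds with hemorrhage, and probable eagle predation for eagle feathers in the mouth with no sign of another killer. Feeding signs alone mean undetermined, and an empty mouth excludes nothing. These signs rest on a few Arctic foxes, so check your site photographs and report totals with and without probable cases.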